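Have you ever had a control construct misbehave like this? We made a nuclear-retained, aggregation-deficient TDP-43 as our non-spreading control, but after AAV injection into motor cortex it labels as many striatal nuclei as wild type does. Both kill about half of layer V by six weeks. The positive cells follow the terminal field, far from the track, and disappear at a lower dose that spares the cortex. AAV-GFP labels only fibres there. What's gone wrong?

My best bet is that dying corticostriatal neurons are releasing vector, so striatal cells make the TDP-43 themselves. Your mutant may be behaving as designed, since excess TDP-43 can kill neurons without aggregating. At this dose, you can't interpret the wild-type signal as spread either.

There are three explanations worth separating.

1. Vector particles carried to the terminals may escape as they degenerate and transduce striatal cells. This fits the equal labelling, the terminal-field pattern and the loss of signal when cortex is spared, though the mechanism isn't proven. Clean GFP, even at a higher dose, can't exclude it, because those axons stay healthy. The fix is a subtoxic dose. AAV1 and AAV9 can also cross intact synapses at high titre, so consider a less transsynaptic capsid.
2. Dying neurons are releasing protein that striatal cells take up, since nuclear retention won't contain it once a cell dies. Some positive cells may be glia clearing debris. The fix is a lower dose or weaker promoter.
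3. The antibody is detecting endogenous TDP-43 or background in injured tissue. This is mainly a concern if you haven't used a tag or human-specific antibody, so confirm with one.

Start with existing sections. Co-stain the transgene with DARPP-32 and Iba1, using confocal stacks to confirm that the signal is nuclear. Then combine the transgene stain with in situ hybridisation for WPRE or another vector-specific sequence. Vector signal in the positive cells points to transduction, while protein alone supports transfer. Bulk striatal PCR won't separate them, because the tissue includes cortical axons.

For the next cohort, try three doses in threefold steps down from the toxic one, with the constructs matched for cortical protein level. Sample at two to three weeks and at six, counting layer V neurons alongside striatal nuclei. Include H2B-GFP, which is easier to detect than cytoplasmic GFP, both alone and co-injected with the toxic dose, matching capsid, promoter and total particles. Striatal GFP only after co-injection means the spread is nonspecific and suggests vector release, though leaked GFP protein could look the same without the in situ. TDP-43 without GFP supports protein transfer.

Until then, report that striatal cells contained the protein after cortical degeneration, and that you can't distinguish protein transfer from vector transfer.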